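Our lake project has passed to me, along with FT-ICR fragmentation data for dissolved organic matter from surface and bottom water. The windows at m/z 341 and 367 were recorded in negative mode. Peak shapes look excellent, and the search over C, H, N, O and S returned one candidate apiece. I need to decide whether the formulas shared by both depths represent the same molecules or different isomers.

Isomers are only one possibility. Our search could never return P, Cl or F, yet such ions might sit unresolved inside these tidy peaks, especially the CHOS ones. I should test composition first.

Using recalibrated masses, I'll compute Δm = precursor m/z − product m/z for all singly charged pairs per window and compare them, within 0.2 mDa, with reference losses covering the omitted elements. The subformula filter stays off, because I need the conflicts. Conflicts recurring above decoy rates mean a broader reassignment, which remains tentative until isotopologues or better resolution support it.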